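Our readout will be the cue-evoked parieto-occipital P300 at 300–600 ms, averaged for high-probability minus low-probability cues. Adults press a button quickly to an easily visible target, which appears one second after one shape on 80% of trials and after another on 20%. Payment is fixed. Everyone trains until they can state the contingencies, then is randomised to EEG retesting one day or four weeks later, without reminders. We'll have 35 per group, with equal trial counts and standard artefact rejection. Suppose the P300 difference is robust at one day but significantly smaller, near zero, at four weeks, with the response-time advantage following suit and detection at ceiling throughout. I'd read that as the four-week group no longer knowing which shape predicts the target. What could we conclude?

The P300 difference registers how differently the two shapes are processed when they appear, including the attention and significance each receives. It requires some retained learning, but also that the learning be engaged during the task. The question is therefore whether it could vanish while the knowledge survives.

Unequal initial learning is an unlikely explanation, given training to criterion followed by randomisation. Equal trial counts and artefact rejection limit differences in noise. Greater latency variability could flatten an average, but a 300 ms window is fairly tolerant of that, and a recording problem would not also remove the response-time advantage. Ceiling detection excludes gross disengagement, although an easily visible target can be detected without attending to the shapes at all.

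That last point matters. Payment is fixed and the target is obvious, so ignoring the cues costs almost nothing. A day after training, participants may still treat prediction as part of the job. Four weeks later, without reminders, they might simply wait for the target while remaining perfectly able to say which shape predicts it. Both the P300 difference and the speed advantage would disappear, just as they would after forgetting. Their agreement cannot separate these accounts, because both depend on using the cue, though for the P300 that dependence has been found in some labs and not in others. Knowledge itself is tested only at the end of training.

The claim about knowing therefore needs its own measure. I would ask both groups to identify the predictive shape and estimate each probability, without feedback, before retest trials allow relearning. Because asking could itself revive cue use, I would do this in additional participants randomised to each delay, leaving the EEG sessions unprompted.

As designed, the result would support the conclusion that the cues have much less influence on neural processing and response speed after four weeks. It would leave open whether participants still know which shape predicts the target.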